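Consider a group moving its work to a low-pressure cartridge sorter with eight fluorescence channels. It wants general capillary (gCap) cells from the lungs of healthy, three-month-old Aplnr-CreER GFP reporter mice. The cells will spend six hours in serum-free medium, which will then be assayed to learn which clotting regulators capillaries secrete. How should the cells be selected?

The medium will collect the output of every cell in the well and keep no record of its source. In any shared readout, a scarce cell that makes much of a product can outweigh a common cell that makes little. A selection that is mostly right can then give an answer that is wholly wrong.

The tempting selection here is CD31 with GFP. However, larger vessels are rich in some clotting proteins, notably von Willebrand factor, so any of their cells carrying the reporter could exaggerate what capillaries appear to release.

Some do carry it. In lung sections, about one Aplnr-CreER-labelled cell in twenty-five lies in a vein or artery, and the smallest vessels may escape counting. The proportion after sorting is unmeasured, and a gentler instrument still reads the same label. Treat live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ singlets as a gCap-enriched parent population.

Within it, try excluding CD157⁺ venous cells and keeping Kit-high cells, with fluorescence-minus-one controls run on the new sorter. Validate these candidate gates by comparing parent, selected and rejected fractions. Slc6a2, Amigo2 and Gja5 should be depleted from the selected cells while Aplnr remains. Gpihbp1 cannot serve as proof, because labelled venules express it too. If separation fails, attribute the secreted proteins to gCap-enriched Aplnr-lineage endothelium.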